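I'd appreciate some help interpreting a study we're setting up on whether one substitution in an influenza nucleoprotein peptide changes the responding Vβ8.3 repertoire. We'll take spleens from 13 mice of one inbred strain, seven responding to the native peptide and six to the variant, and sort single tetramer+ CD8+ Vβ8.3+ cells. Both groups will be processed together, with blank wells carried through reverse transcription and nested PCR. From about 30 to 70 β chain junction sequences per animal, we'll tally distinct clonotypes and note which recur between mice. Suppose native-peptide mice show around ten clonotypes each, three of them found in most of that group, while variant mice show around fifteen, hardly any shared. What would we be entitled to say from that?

If this comparison misled despite clean blanks, one step they could not have checked is sampling depth. Seventy sequences reveal more rare clonotypes than thirty, and could turn ten into fifteen. That would require variant mice to sit mostly near the top of the range and native mice near the bottom, which nothing in the design suggests. Deeper sampling would also uncover more sharing, whereas the variant group shows less. Subsampling every mouse to about thirty sequences would refine the richness difference, but depth is unlikely to explain the whole pattern.

Sporadic transfer of amplicons between wells could also escape the blanks and mimic shared clonotypes. However, it would have to deliver three sequences to most native mice while sparing both the blanks and the variant samples processed alongside them. That is implausible, whereas recurrent junctions arise readily in inbred mice through convergent recombination and selection. Different nucleotide sequences encoding the same junction would further support independent origins.

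The result would therefore support saying that the substitution changes the responding Vβ8.3 repertoire, from a narrower one with a public component to a more diverse, largely private one. The contrast in sharing is the stronger finding, while ten and fifteen are observed counts that underestimate total richness. The conclusion applies to β chain junctions among splenic, tetramer-binding Vβ8.3+ CD8+ cells, and does not establish α chain diversity, use of other Vβ families or protective function.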